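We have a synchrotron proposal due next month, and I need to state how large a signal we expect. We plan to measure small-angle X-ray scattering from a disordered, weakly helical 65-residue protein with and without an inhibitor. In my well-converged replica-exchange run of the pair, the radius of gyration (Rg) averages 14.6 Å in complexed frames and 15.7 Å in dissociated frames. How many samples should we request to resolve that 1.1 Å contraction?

Hold off on the sample count, because that contraction may not exist. Your control tube holds no inhibitor, whereas your simulated baseline comes from a box that does. Dissociated frames can run an ångström or so larger than a true inhibitor-free ensemble, even with good convergence diagnostics. Evidence on how general this is remains limited, so test your protein.

Start an inhibitor-free (apo) simulation now, with matching force field, box, temperature ladder and length. From the unscaled replicas, calculate Rg(all frames) − Rg(apo) for the net change at your simulated concentration, and Rg(bound) − Rg(apo) for the change on binding. Add blocking errors in quadrature. If dissociated frames exceed apo by about 1.1 Å, they explain your expected signal.

Base the sample request on the apo comparison. If that difference is within error, you have no predicted contraction to plan around.

Before dropping the project, compare the bound and apo fractions that are both compact and helical, using several cutoffs. That fraction can rise with no change in mean Rg, which would argue for a helicity-sensitive measurement such as NMR.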